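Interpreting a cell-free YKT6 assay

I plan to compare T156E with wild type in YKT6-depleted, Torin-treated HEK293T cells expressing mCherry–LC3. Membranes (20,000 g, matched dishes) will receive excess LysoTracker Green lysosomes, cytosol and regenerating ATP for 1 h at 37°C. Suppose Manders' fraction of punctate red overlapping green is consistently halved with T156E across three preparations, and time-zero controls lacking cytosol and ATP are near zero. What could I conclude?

This assay mixes separately prepared autophagosomes and lysosomes, with cytosol and ATP supporting tethering and SNARE-driven fusion. Manders' coefficient measures the share of punctate red signal lying in green-positive pixels. Because both reactions receive the same lysosomes and cytosol, a difference between them traces to the membranes from the YKT6-expressing cells.

One might wonder whether T156E simply changes the yield of autophagosomes, since the inputs are matched by dish. That would matter if you were counting double-positive puncta, or if lysosomes were limiting. Here overlap is divided by the red signal present and lysosomes are in excess, so a moderate change in yield should barely move the fraction. The near-zero starting values also show that chance overlap and bleed-through contribute little.

You could therefore conclude that LC3-positive membranes from T156E cells reach lysosomal compartments about half as efficiently as wild-type membranes by this one-hour measure. That supports impaired autophagosome–lysosome fusion, and because T156E is a phosphomimetic, it is consistent with phosphorylation at T156 restraining YKT6's role in that process. Overlap includes tightly docked as well as fused vesicles, so the result does not specify which step is affected.

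Report it as an approximately 50% reduction in LC3–lysosome colocalization, showing the paired values from the three preparations as your independent replicates.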